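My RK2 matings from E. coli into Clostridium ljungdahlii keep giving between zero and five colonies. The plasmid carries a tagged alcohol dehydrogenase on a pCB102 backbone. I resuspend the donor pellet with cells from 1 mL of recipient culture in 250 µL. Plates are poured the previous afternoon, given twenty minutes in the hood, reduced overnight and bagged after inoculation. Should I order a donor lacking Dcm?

Dcm matters little here, so tackle moisture first. Wet plates reduce transfer, probably by loosening cell contact, and twenty minutes removes little water.

Leave plates inverted and unsealed at 37 °C for one to two days, then reduce them. Because transfer is rare, pellet about 40 mL of each partner, forty times your current recipient amount. Spread everything in about 100 µL and incubate anaerobically, without bags, for 12–20 hours at 37 °C, letting it dry completely.

The size of the benefit is uncertain, so run equal cell numbers on fresh plates alongside.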